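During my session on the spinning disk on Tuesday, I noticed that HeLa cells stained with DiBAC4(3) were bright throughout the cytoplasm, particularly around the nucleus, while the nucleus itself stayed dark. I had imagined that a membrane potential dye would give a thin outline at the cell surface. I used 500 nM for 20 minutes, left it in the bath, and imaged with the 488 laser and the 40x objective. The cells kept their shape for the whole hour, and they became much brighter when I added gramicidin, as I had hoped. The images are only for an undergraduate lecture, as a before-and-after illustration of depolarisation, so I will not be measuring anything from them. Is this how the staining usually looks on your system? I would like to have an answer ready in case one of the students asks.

Yes, that is just how DiBAC4(3) normally looks. It enters the cell and fluoresces when bound to internal membranes and proteins. The endoplasmic reticulum and Golgi crowd around the nucleus, making that region bright, while the nucleus has no internal membranes to speak of and stays dark. The thin outline you imagined is typical of fast dyes that sit in the plasma membrane.

For the students, you could say: "The dye is negatively charged, so a cell that is negative inside keeps much of it out. Gramicidin removes that voltage, more dye enters, and the cell brightens."

Show both images with identical brightness and contrast settings, since automatic scaling would hide the change.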